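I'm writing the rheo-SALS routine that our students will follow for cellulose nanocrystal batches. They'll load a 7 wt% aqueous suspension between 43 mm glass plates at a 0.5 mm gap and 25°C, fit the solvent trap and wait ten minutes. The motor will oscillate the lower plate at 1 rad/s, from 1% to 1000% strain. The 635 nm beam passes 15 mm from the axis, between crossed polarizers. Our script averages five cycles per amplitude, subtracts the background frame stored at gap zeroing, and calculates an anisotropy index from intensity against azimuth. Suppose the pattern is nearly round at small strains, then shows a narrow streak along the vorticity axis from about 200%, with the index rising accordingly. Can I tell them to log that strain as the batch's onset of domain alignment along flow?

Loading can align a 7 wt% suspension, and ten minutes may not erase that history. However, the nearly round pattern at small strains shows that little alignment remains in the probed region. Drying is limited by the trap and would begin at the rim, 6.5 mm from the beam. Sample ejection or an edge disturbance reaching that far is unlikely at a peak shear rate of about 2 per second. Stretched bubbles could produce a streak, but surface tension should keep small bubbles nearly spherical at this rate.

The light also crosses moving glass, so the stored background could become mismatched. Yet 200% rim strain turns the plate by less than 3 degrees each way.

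Small as that sounds, it carries the glass about 0.7 mm each way at the beam. The round pattern at low strain vouches only for the patch illuminated then, and says nothing about its neighbours. The interpretation therefore needs some feature of the result that only the suspension could produce.

The direction does not qualify. Domains extended along flow scatter along vorticity, but so would a scratch or wipe mark lying along the plate's travel. Nor does the threshold, since a mark begins to scatter when the swing first brings it into the light. The rising index merely restates the streak. Even its disappearance on returning to small strain would fit both explanations. None of this proves that the glass is responsible, but the routine contains no observation that excludes it.

The students should not log an alignment onset on this evidence. Add a sample-free run through the same amplitudes, from the same plate position, with identical imaging and processing. If it shows the streak, clean the plates and optics until the blank is clear, then measure the batch. If the blank stays clear throughout and the suspension still develops its streak reproducibly, they can record that strain as the onset of micron-scale domain alignment at 1 rad/s.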